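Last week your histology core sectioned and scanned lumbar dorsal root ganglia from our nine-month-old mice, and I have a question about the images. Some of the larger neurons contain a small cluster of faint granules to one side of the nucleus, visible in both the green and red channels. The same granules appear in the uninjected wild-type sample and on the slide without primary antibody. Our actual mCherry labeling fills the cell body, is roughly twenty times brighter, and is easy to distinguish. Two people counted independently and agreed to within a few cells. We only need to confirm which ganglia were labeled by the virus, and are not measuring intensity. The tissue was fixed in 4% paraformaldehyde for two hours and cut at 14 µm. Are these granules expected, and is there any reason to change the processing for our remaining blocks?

Yes, these granules are expected, and there is no reason to change your processing. They are almost certainly lipofuscin, an autofluorescent pigment that builds up in neuronal lysosomes with age. It is common in dorsal root ganglia by nine months, particularly in larger neurons, where it often collects to one side of the nucleus. Its broad emission explains why you see it in both channels.

Your controls have already answered the important questions. The uninjected sample shows that the granules are unrelated to the virus, and the slide without primary shows that they don't come from that antibody. With true labeling about twenty times brighter and two counters in close agreement, they won't affect your decision about which ganglia were labeled.

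Process the remaining blocks with the same fixation, 14 µm sections and scan settings. A quencher such as Sudan Black B or TrueBlack would add a step and could dim the real signal, so it would only be worth considering if you later needed to detect faint or punctate labeling, as with RNAscope.

For consistency, write down the rule that a positive neuron has red signal filling the cell body, and that granules visible in both channels don't count. Keep one wild-type image at the same exposure in case a reviewer asks, and go ahead with the rest.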